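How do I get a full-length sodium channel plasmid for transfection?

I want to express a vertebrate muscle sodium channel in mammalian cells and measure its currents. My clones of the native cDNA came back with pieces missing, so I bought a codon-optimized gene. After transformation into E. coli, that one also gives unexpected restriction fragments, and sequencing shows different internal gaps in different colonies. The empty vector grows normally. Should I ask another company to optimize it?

A second routine optimization could leave you in the same position. These tools are built to improve expression, and they do not necessarily remove whatever makes a gene rearrange in bacteria. Repeats or hidden bacterial promoters may remain or be introduced, letting cells with deletions outgrow the rest, although that explanation is unproven.

I would resynthesize with a different objective: keep the protein identical and change as much of the original DNA as you can.

First, make sure that you know the real native sequence. Amplify it from cDNA and sequence the products without cloning them.

Second, go through it codon by codon, taking whichever synonym differs at the most positions. When two are equally good, take the one further from your failed synthetic gene.

Third, inspect the draft and fix any new repeats, promoter-like motifs, very high or low GC content and strings of rare codons.

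Fourth, count the bases that still match the native gene and divide by the coding length. There is no established target, so go as low as is practical. Translate the final design to confirm the protein.

Fifth, ask for synthesis exactly as submitted. If the company's optimizer is left on, it can undo your work.

Meanwhile, you can cheaply pick more colonies using a strain for unstable DNA at 30 °C, but do not spend months on that if independent clones keep failing.

When the gene arrives, check that it survives another round of growth, and digest and sequence the whole plasmid for every transfection prep. Compare currents with mock-transfected cells, as a correct plasmid can still give a modest signal.

This has worked for poison frog NaV1.4, but how widely it applies is unknown, so those checks matter. Skip it if you need to study the gene's own codon usage or RNA regulation.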